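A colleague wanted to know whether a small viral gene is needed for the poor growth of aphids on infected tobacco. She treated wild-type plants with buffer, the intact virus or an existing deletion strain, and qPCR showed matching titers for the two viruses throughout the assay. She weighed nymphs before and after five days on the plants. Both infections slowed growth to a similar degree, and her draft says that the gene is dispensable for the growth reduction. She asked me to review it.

Similar growth can mislead when a host mutation has been used to equalize titers, because that mutation may switch the cause of poor growth between feeding deterrence and toxicity. Here, both viruses reached the same titer in wild-type tobacco, so no altered host stands between the comparison and normal infection. Weighing is enough for her claim. She should calculate (ln final weight − ln initial weight)/5 and compare treatments with plants as replicates. If the confidence interval excludes a meaningful difference between the viruses, her sentence can stay.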